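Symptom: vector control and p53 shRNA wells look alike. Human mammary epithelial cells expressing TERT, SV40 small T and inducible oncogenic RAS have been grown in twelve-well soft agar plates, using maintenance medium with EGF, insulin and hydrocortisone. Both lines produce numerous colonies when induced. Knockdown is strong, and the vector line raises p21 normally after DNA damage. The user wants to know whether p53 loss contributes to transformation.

These cells can form colonies with functional p53 when EGF, insulin and hydrocortisone are always available. Matching counts may therefore be a false negative, and a stronger hairpin will not lower the control background.

Repeat the assay with a three-day gap in supplementation. Wash uninduced cells in medium lacking all three additives, and use that medium, plus RAS inducer, for the base agar, cell layer and overlay. On day 3, begin feeding equal volumes of complete medium with inducer, repeating every two to three days. Score at about three weeks against continuously supplemented and uninduced wells. Look for sparse control colonies and plentiful knockdown colonies.

If controls remain crowded, check for pituitary extract or serum and extend the gap. If both lines fail, check viability and shorten it. Use adherent cultures to verify induction and compare survival without supplements.

Support comes from a single tamoxifen-activated system, so doxycycline induction may need other timing. Mention the deprivation when reporting, because the assay may also measure stress tolerance.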